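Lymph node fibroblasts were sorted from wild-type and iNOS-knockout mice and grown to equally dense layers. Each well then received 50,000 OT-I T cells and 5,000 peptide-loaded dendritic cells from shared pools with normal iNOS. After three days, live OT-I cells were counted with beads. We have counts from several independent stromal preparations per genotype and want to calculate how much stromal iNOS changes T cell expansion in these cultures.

Every well began with the same number of T cells, and none could enter or leave. That fact determines the calculation.

In general, final count = starting precursors × net expansion × fraction retained. In a living node, the starting term depends on trapping lymphocytes from the circulation. Irradiated iNOS-deficient hosts can fail to do this, which can invert a genotype comparison and makes a swelling check necessary in marrow chimeras. Here a pipette set the starting term at 50,000 and the retained fraction is one, so the ordinary comparison holds.

Net expansion is therefore the final live count divided by 50,000. Dividing knockout by wild-type expansion cancels the input and leaves the ratio of final counts. Average the log counts of replicate wells within each stromal preparation, compare genotypes with a t test across preparations, and exponentiate the difference and its confidence limits.

A ratio above one indicates that stromal iNOS restrains net expansion, meaning division and survival together. Report it as the effect in culture, where suppression may be stronger than in an animal.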